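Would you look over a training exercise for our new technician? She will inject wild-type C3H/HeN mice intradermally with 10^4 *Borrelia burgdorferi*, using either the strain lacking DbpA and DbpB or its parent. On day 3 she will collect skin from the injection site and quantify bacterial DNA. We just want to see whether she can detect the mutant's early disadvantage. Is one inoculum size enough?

Yes, one is enough. I would add a tenfold lower dose if you were using SCID mice and planning to treat matching burdens as a sign that the adhesins counter adaptive immunity. In those animals, this mutant seems to keep pace at 10^4 while slipping at 10^3, on admittedly slim evidence.

Your mice are wild type, and in them 10^4 distinguishes the strains well. Expect the mutant to be tens of times lower in day 3 skin. Have her verify that the parent is readily detected, and run the exercise as written.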